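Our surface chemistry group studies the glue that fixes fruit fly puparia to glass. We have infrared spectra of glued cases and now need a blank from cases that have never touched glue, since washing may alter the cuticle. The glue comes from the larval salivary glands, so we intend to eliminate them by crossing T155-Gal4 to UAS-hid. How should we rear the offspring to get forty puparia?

Replace T155 first. Like AB1, C147 and 34B, it produces no surviving larvae with hid, probably because essential tissues die too. Cross GawB-derived hsp70-Gal4 to flies carrying UAS-hid and UAS-nuclear-GFP, and apply no heat shock. This driver is already active in the glands, and the resulting glandless larvae can pupariate. Grow them at 25°C on fresh yeast paste kept moist, staying below 30°C to avoid activating hid throughout the animal. Verify gland loss against GFP-only controls, and check your yield in a small batch before preparing the blanks.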